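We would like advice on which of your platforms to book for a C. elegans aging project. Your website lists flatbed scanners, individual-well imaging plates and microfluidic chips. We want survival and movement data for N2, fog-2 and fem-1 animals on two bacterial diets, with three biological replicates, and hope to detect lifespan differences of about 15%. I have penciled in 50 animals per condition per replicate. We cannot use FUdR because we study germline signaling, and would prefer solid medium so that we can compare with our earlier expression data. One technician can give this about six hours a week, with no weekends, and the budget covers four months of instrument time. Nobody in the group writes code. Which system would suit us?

Book the individual-well plates, which give survival and movement on solid medium. Chips use liquid, and scanners suit group survival better than lifelong individual tracking.

Without FUdR, N2 progeny would overrun the wells. Start adulthood on a Monday, transfer all strains daily through Friday, and load the following Monday, checking that laying has finished. Isolate fog-2 females at L4, and if your fem-1 is temperature sensitive, rear everything at 25°C before shifting to 20°C.

Start about 70 per condition to retain 50, enough for 15% across three replicates. For fog-2, start about 125, since vulval rupture can remove over half of unmated females. This varies between labs and may not apply to fem-1, so run a pilot until all have died, checking ruptures, escapes, workload and code-free analysis. Then stagger replicates three weeks apart, and analyze with ruptures both censored and counted as deaths. Setup weeks will probably exceed six hours, so borrow a helper, and film the transfer plates if early movement matters.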